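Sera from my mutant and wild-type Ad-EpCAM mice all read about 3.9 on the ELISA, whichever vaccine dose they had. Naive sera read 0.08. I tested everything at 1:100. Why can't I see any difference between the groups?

Your ELISA is saturated. An OD of 3.9 is at the limit of most readers, so very different antibody levels look identical at 1:100.

- Run a pool from each group in fourfold dilutions from 1:100 to about 1:1,600,000 to find the range.
- Titrate individual sera across that range and compare half-maximal or endpoint titres, with a common reference pool on every plate.
- If colour still develops almost immediately, titrate the conjugate and shorten development, aiming for a top OD of about 2.

Include empty-vector sera if you have them, plus wells coated with an irrelevant protein made in the same system. Naive sera will not reveal vaccine-induced antibodies against a shared tag or producer-cell contaminants.

If the full curves still overlap and the signal is specific, the responses really are similar with this vector, though lower vaccine doses or an earlier bleed may separate them. Before dropping a tied mutant, try a weaker format such as adjuvanted protein or low-dose mRNA, since even diluted adenovirus may make enough antigen per cell to hide a difference.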